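An ecologist who finds a familiar surface bacterium in an extract of fungus-farming ants would naturally assume that it lived on their surface. But grinding a whole ant also releases its gut bacteria, some nearly identical in sequence. A species can thus be listed as a surface carrier when its surface has none.

Virologists likewise take RNA that purifies with virus shells and resists digestion to be cargo. Yet some cellular RNA survives the same treatment with no shells present, possibly sheltered in cellular complexes. In both cases, the method pools neighbouring compartments, and the interesting one gets all the credit.

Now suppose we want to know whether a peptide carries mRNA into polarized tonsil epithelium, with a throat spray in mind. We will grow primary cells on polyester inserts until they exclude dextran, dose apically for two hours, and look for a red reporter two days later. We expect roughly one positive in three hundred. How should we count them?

This culture can have two compartments as well. The sealed sheet corresponds to the ant's surface or the shell's interior. Unpolarized cells perched on it correspond to the gut bacteria or stray RNA, and dextran cannot reveal them. If they take up our peptide, flow cytometry will overstate delivery to the sheet, and scoring the uppermost cells will be worse still.

So fix the culture on its membrane, stain nuclei, ZO-1 and cell outlines, and take confocal sections no more than 1 µm apart. View every positive from the side, in both directions. Divide positives sharing the junctional belt by all cells sharing it, and list overlying cells separately.

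Here our comparisons run out, because an epithelium can push a cell from one compartment into the other. Before calling the upper positives artifacts, compare overlying cell numbers with unexposed inserts, search apical washes, and image earlier. Positives appearing first within the sheet and later above it would suggest real entry followed by extrusion.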